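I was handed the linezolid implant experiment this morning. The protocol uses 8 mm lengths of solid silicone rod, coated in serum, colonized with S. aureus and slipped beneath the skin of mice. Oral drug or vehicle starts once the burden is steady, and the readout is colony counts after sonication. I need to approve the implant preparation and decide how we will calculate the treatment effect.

Ordinarily one implants the lengths as cut, which can understate drug activity with hollow tubing: nothing flows inside, host cells plug the bore, and bacteria shelter there. For tubing, I would split it before inoculation and face the lumen downward.

These rods are solid, though. All their biofilm is on the outside, already next to tissue, so splitting would gain me nothing. I will approve the preparation unchanged, average log10 CFU per mouse, and report the vehicle group's mean minus the linezolid group's mean.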